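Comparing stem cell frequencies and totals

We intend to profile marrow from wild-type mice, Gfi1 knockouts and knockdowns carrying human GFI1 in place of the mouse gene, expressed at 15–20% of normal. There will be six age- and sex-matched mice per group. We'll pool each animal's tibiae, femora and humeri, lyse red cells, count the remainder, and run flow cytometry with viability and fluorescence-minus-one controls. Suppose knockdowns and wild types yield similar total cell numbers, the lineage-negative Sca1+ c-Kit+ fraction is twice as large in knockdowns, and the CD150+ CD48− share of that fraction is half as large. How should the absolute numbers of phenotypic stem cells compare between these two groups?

The two percentages have different denominators. The lineage-negative Sca1+ c-Kit+ (LSK) fraction is a share of marrow cells, whereas the CD150+ CD48− fraction is a share of LSK cells. The absolute stem cell number is the total cell count multiplied by both fractions, so the knockdown-to-wild-type ratio is 1 × 2 × 0.5 = 1.

For illustration, 50 million marrow cells with 0.2% LSK cells, of which 10% are CD150+ CD48−, contain 10,000 phenotypic stem cells. The same total with 0.4% LSK cells and a 5% share also contains 10,000. The remaining LSK cells, which are mostly multipotent progenitors, rise from 90,000 to 190,000, and that expansion explains the smaller stem cell share.

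The knockdowns do differ from wild types in carrying the human sequence as well as in expressing less of it. Could that affect the comparison? The human and mouse proteins are highly conserved, so a fall to 15–20% of normal expression is the likelier cause of the shift. Mice expressing human GFI1 at normal levels would let you separate the two causes formally, but whichever is responsible, the cells are counted with the same markers and the arithmetic is unchanged.

The two groups should have about the same absolute number of phenotypic stem cells in the sampled bones, with the knockdowns holding them within an LSK compartment that is twice as large.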